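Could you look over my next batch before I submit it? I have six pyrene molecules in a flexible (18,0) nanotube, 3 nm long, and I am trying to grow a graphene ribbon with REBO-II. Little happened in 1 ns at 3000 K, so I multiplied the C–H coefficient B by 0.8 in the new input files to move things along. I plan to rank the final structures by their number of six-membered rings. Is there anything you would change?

Yes, restore B first. Bond energy drops disproportionately with that coefficient, so your edit takes it from 4.53 to about 3.2 eV, whereas ribbons need roughly 3.7–4.0 eV. You would probably lose the hydrogen that caps the edges and get curled shells, which your ranking would reward for their hexagons.

1. Alter just the exponent of the C–H term B·exp(−βr). Replacing 1.4344 with 1.54 Å⁻¹ yields about 3.8 eV. Let detached hydrogen remain in the cell.

2. Make the batch eight settings, β = 1.50 to 1.57, spaced by 0.01. Coarser spacing could miss the window. Include several packings, as their influence is untested.

3. Heat each at 100 K/ps, keep your nanosecond at 3000 K, and minimize afterward.

4. Among products rich in hexagons, prefer those whose atoms lie around 0.7 Å from a fitted plane on average, with about 25–30 hydrogens bound to your 96 carbons.

5. Nudge β downward if edges go bare and roll up, or upward if hydrogenated fragments linger.

When you write this up, explain that the tuning cannot show whether real pyrene prefers ribbons to inner tubes.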